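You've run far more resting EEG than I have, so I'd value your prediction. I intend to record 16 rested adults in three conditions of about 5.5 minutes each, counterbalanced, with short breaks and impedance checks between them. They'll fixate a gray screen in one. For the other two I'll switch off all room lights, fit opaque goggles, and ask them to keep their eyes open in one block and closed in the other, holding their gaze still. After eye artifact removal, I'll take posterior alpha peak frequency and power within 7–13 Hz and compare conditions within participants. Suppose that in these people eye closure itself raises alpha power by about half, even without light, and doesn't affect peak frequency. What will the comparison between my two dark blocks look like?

Posterior alpha grows when the visual system is disengaged, and normally closing the eyes both removes light and changes the state of the lids and attention. Your goggles remove light in both dark blocks, so that comparison isolates closure itself.

What I'd wonder about is whether people drift off in the dark, or let their eyes shut where you can't see them, since either could shrink the difference. But these are rested adults following a simple instruction for five and a half minutes, with breaks, and counterbalancing spreads fatigue across conditions. Brief lapses would only slightly dilute an average over the whole block.

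So I'd expect two posterior peaks at essentially the same frequency, with the eyes-closed peak about 1.5 times as high in linear power, which is roughly 1.8 dB or 0.18 log10 units. Individuals will scatter, but most should go the same way, and a paired comparison in 16 people has a good chance of detecting it. The frequency differences should cluster around zero.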